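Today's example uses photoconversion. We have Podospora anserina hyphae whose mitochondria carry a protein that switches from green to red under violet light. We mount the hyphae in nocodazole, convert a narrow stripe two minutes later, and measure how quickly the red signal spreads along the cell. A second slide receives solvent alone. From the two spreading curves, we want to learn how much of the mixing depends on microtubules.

Each curve arises from everything that moves the red protein, including transport along any microtubules the drug has missed. So two matching curves could simply mean that the tracks are still there.

You might reach for 50 µM, as you would with budding yeast. But Podospora holds on to bundles even at 175 µM. To strip them out immediately, you need around 350 µM.

So begin with a strong stock, 33 mM in DMSO. Then 10.5 µL per mL of final medium gives you 350 µM with about 1.1% solvent, which you match in the control. Dilute it fresh and watch for crystals. Next, mount a fluorescent-tubulin strain in roughly doubling doses from 30 to 350 µM, using the same kind of hyphae and the same two-minute wait. Take the lowest dose that clears the bundles, and only then convert your stripe. If spreading slows, test recovery after washout to address toxicity.

The evidence for these numbers is slim, and not every lab finds the same, so check them on your own microscope.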